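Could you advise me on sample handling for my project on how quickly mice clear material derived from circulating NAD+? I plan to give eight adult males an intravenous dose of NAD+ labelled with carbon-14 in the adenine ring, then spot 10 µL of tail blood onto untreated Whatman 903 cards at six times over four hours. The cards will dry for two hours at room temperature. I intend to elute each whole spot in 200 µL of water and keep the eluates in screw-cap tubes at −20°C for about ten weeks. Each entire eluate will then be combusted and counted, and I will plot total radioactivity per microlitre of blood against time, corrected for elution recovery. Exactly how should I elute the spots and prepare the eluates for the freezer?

The handling required depends on what is measured, which here is total carbon-14 after combustion.

NAD+ may well break down while the spots dry, and water may release active blood enzymes that continue the process. That would ruin a measurement of intact NAD+, but the labelled adenine ring remains in nonvolatile products such as AMP, adenosine and hypoxanthine, all of which count equally after combustion. Acid, heating and enzyme inhibitors therefore offer no benefit.

Label could escape if microbes converted it to carbon dioxide, but brief elution followed by freezing makes that negligible. Radioactive decay over ten weeks is also negligible against a half-life of about 5,730 years. Colour quenching by haemoglobin is removed by combustion, and precipitation during storage is harmless if the entire sample is burned.

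Elution itself is the remaining concern. Later samples may contain more label in cells or in poorly extracted forms, so recovery could fall with time and mimic clearance. A correction based only on freshly spiked NAD+ would not reveal this.

Cut out each whole spot with a small margin, place it in a tube with 200 µL of water, and shake for about 30 minutes at room temperature. Spin briefly, press the paper against the wall, and transfer all recoverable liquid to a labelled screw-cap tube. Cap tightly and freeze at −20°C without additives, filtration or deproteinization. At counting, transfer the whole thawed eluate, including any sediment and a tube rinse, for combustion.

This simple procedure is very likely to preserve the total label for ten weeks, giving a curve of NAD+-derived material as intended. The one precaution is to base the recovery correction on combustion of spent papers from both early and late time points.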